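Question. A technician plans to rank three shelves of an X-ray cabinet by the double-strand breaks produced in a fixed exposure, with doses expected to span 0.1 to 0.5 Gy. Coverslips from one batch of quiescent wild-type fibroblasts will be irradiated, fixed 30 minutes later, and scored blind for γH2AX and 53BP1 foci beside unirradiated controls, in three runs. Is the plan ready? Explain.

Model answer. The obvious concern is that crowded foci will merge, but these doses leave them few enough to count. A subtler issue is that the two readouts have a common source, so a fault there would mislead both. In airway videos, ciliary beat rate and moving area come from the same pixels, and both can make dying tissue look active.

In comparisons of repair mutants, both kinds of foci can disappear from one genotype while its breaks persist, putting the lines in the wrong order. Such a reversal requires samples that differ in how they mark breaks. Here every shelf receives the same wild-type cells, fixed at the same early time, so that difference is absent and more breaks will give more foci. The plan is ready. Subtract the unirradiated counts and rank the shelves by foci per nucleus.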